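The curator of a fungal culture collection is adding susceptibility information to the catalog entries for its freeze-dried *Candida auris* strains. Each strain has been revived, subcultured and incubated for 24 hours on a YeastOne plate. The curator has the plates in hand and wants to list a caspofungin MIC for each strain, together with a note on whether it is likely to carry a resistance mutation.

Pink arises from metabolism, and inhibited cells still metabolize. Hence a wholly pink caspofungin row can come from either a wild type or a mutant, and its MIC must come from growth. Using a magnifying mirror, choose the lowest concentration with about 50% less growth than the drug-free control, disregarding color. Since caspofungin alone cannot establish resistance, read anidulafungin and micafungin by color, and suspect an *FKS1* mutation if either is above 0.25 mg/L. These rules are off-label and lightly tested, so verify them with sequenced strains before publishing the entries.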